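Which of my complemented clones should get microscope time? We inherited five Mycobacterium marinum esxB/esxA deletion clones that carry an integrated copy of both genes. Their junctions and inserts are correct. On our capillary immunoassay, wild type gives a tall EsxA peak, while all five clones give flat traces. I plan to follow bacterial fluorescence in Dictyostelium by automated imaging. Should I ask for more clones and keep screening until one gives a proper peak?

Best answer: Use the clones you have, and provisionally expect growth near wild type. Intracellular growth appears to need very little EsxA, possibly less than your antibody can reveal. The tall peak proves only that wild-type amounts are detectable, whether you separate proteins in a capillary or a gel. Predicting mutant-like growth from a flat trace could put you wrong by nearly the whole gap between your controls.

1. Finish screening by genotype. Reject clones with wrong integration, a mutated insert, an intact native locus, or poor broth growth. Keep the others regardless of peak height.
2. Describe expression. Assay lysates and filtrates for both proteins at high sensitivity beside the deletion mutant, and dilute wild-type lysate to find your detection limit. Trace EsxB indirectly supports EsxA production because the two are coexpressed.
3. Pick two or three clones before imaging, and report every one.
4. Run them beside wild type and the mutant for about 72 hours at 25°C in at least three independent experiments. Check that starting loads are similar, and divide each curve by its first reading.
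5. Using fold change at a time chosen beforehand, calculate (complement − mutant)/(wild type − mutant). Zero is no rescue and one is full rescue. Take uncertainty from variation between experiments, since image fields are not independent replicates.

Accept a clone that reproducibly outgrows the mutant and approaches wild type. If one fails, check the envelope lipid PDIM by thin-layer chromatography. Hemolysis cannot substitute, because bacteria lacking PDIM can lyse red cells normally and still grow poorly in amoebae.

The direct evidence is narrow and the minimum EsxA requirement is unknown, so your imaging must settle each clone's case. Even full rescue will not establish normal secretion, vacuole damage, or virulence in animals.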